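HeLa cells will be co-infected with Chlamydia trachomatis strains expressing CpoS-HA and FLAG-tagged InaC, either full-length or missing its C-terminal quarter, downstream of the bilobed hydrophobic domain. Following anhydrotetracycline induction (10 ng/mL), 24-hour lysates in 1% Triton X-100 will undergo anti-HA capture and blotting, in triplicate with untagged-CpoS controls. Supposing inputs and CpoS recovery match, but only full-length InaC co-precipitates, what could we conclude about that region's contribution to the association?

Deletion mapping by co-precipitation is simplest with soluble proteins sharing a compartment. Yours must first be secreted and inserted into the same membrane, so I would ask whether the truncation could prevent that. Matching inputs wouldn't tell you, because lysates also contain protein still inside bacteria. However, type III secretion signals are N-terminal, and you retain the bilobed hydrophobic anchor. Losing the association this way would require most of the truncated protein to miss the membrane despite keeping both targeting features, which is unlikely. Anti-FLAG staining of the inclusion rim would confirm delivery. Using separate strains is also fine, since C. trachomatis inclusions normally fuse in co-infected HeLa cells.

The method also assumes that detergent separates mere neighbours. Triton can leave membrane patches intact, but nonspecific carryover should bring down both anchored forms, and your untagged control covers sticking to the beads.

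Provided that control is clean, you can conclude that InaC's C-terminal quarter is required for detectable association with CpoS under these conditions. That doesn't show that the region is sufficient or contacts CpoS directly, since it could instead support folding, oligomerization or recruitment of a bridging protein.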